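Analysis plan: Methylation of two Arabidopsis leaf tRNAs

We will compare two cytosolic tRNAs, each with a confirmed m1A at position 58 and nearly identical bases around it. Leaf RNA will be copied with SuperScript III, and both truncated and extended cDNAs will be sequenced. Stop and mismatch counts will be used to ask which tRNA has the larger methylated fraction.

The nearly identical flanking bases make this comparison look controlled, but they do not guarantee equal detection. In yeast 25S rRNA, the same enzyme gives very different signals at two equally methylated sites whose neighbours appear similar. Whether these plant tRNAs behave that way is uncertain, so the ranking will require a second measurement.

For each tRNA, we will divide the sum of stops and mismatches at position 58 by the sum of stops and all reads crossing it. This value will serve initially as a plausible lower limit on occupancy.

We will then purify each tRNA separately and verify that it has only one m1A site, because a nucleoside digest retains no positions. Each preparation will be both sequenced and analysed by liquid chromatography–mass spectrometry with an isotope-labelled standard. A discrepancy between the signal ratio and the occupancy ratio that exceeds measurement error will demonstrate unequal detection.

We will rank the tRNAs by measured occupancy if single-site preparations are obtained, and otherwise report only which gives the stronger signal.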